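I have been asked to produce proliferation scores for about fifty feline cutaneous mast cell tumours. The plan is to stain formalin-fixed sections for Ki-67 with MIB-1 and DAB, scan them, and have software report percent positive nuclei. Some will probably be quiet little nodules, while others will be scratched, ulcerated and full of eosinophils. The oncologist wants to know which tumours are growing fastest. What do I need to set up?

Most people would set one threshold and count every brown nucleus, assuming that leukocytes can only dilute the percentage. But in the canine version of this tumour, some inflammatory and reactive stromal cells stain, with granulocytes typically pale or unstained, and software counts the stained ones. My cats' scores could be inflated in the same way. Dividing by area would keep every false positive, so I need to see what is being counted.

First I will outline each tumour, leaving out ulcers, adnexa, larger vessels and lymphoid follicles. I will record inflammatory cells relative to tumour cells as under 1%, 1–10% or over 10%, calling the last group marked.

Next I will measure mean DAB in each nuclear centre, from 0 (darkest) to 255. My starting limits will be below 70 for strong, 70–120 for moderate, 120–170 for weak and above 170 for negative.

The step that matters most comes before the batch run. On a few inflamed slides, I will identify by morphology about 100 nuclei that the software called positive and note their intensity classes.

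If nearly all are tumour cells, I will keep counting all positives and expect unstained leukocytes to dilute the percentage. If other cells make up a sizeable share of positives but few of the strong ones, I will try strong nuclei per mm² beside the usual measures. That is only a first attempt at a remedy, and it misses paler proliferating tumour cells. If other cells are common among strong nuclei, or I cannot identify them, I will try KIT and Ki-67 double labelling.

I will rank the tumours with and without the marked group and keep both rankings, since exclusion could remove truly fast growers. Unless the count is restricted to mast cells, every tumour with marked inflammation or abundant reactive stroma will go to the oncologist flagged as unreliable.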